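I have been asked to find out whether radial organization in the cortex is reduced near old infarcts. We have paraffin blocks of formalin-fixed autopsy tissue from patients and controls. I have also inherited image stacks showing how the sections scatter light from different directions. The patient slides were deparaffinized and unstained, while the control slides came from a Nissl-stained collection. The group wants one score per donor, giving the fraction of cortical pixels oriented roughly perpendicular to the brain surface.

Scoring these stacks as they stand could turn a preparation difference into apparent disease. Dewaxed, unstained cortex scatters so weakly that its orientations are lost in noise, whereas staining brings some back. The patients could look disorganized even with intact fibers. Clean white matter would be no reassurance, since it stays measurable either way.

I need new sections from both groups, scanned while still in paraffin. The wax probably raises the refractive index contrast around fibers.

1. I will cut adjacent sections at about 5 µm, float them onto slides and dry them below the wax's melting point.
2. I will keep them away from xylene, alcohols, stains and solvent-based mountants.
3. I will clean the bare glass, because dust and scratches cause artifacts.
4. I will illuminate at about 45° and record a full rotation in 10–15° steps. Our stained-slide exposure may saturate, so I will set it on the waxed tissue and fix it across angles.
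5. I will divide each frame by a blurred, normalized diffuser image from the matching angle.
6. In each pixel's angular profile, I will find peaks roughly 180° apart. Each pair gives an orientation of (φ₁ + φ₂)/2, modulo 180°, and multiple pairs indicate crossings.
7. Before any dewaxing, I will inspect the cortex for clear peak pairs and coherent directions that recur in the adjacent section. Support for the benefit of wax is thin and mostly qualitative, so this check matters.
8. I will then stain and rescan for anatomical boundaries, confirming that white matter directions agree.

Only then will I calculate the radial fraction, using the paraffin scans for every donor. Even a real difference will describe oriented tissue structure, because this measurement cannot tell axons from aligned glial processes in a scar.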